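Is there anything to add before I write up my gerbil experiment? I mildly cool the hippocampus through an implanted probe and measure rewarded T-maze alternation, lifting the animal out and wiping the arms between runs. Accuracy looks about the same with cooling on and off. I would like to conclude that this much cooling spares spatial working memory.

**Best answer:** Your gerbils could be compensating with how the arms look and feel, which wiping leaves unchanged. Add a condition that makes those cues unreliable. Between sample and choice, rotate a symmetrical cross maze unpredictably by 90° or 180°, either way. Always release from the room's south, block north, and reward the room location opposite the sample. Practice for at least four uncooled sessions, then compare cooling effects across both versions with matched delays. Evidence is slim and from rats, so check that uncooled gerbils comfortably beat chance with rotation.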